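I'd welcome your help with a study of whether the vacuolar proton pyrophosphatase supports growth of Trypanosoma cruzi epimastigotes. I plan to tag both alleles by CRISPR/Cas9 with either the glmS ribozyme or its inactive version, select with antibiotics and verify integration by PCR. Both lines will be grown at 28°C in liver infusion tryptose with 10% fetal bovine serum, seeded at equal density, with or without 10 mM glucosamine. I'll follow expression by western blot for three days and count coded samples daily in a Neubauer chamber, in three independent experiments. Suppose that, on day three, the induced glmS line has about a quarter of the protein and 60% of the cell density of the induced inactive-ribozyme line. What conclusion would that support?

The size of the growth difference sets the scale. Assuming a doubling time of roughly a day, the control completes about three doublings. Reaching 60% of its density means losing about 0.7 of a doubling, or growing roughly 25% more slowly. From a typical seed of a few million cells per millilitre, cultures should stay near or below late exponential phase, and any crowding would restrain the control first and shrink the gap.

Glucosamine at 10 mM is comparable to the medium's glucose, roughly 10 to 20 mM, so it could compete for uptake, burden sugar metabolism and slow growth. However, both compared lines receive it. If it slowed each equally, it could not create their difference. To mislead, it would have to cost the glmS line an extra quarter of its growth rate for reasons unrelated to the target, which is unlikely with nearly identical constructs. The untreated cultures will show both its general cost and whether depletion makes cells more sensitive to it.

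The timing of depletion also deserves a check. About 2.3 doublings would dilute a stable protein to roughly 20% if synthesis stopped immediately. A quarter remaining therefore implies rapid shutoff, appreciable turnover, or some knockdown before induction by the parasite's own glucosamine-6-phosphate. The last is quite plausible and will be visible in the untreated blots. It would change the description from inducible to partly or wholly constitutive, but the comparison would still be between cells with low and normal protein.

The result would support the conclusion that the pyrophosphatase contributes to normal epimastigote growth under these conditions, with roughly 75% depletion accompanying a 40% lower density at day three. It would not establish essentiality or distinguish slower division from increased death. The design is sound as planned, with the untreated arms determining whether the effect can also be called glucosamine-induced.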